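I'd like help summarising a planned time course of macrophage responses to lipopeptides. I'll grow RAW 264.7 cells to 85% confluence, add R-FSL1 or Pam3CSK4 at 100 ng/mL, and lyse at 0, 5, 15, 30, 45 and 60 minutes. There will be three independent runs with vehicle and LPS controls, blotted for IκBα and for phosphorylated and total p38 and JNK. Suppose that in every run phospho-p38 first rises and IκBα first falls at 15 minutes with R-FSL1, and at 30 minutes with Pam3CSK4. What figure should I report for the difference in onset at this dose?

Report that the response was first detected 15 minutes earlier with R-FSL1 than with Pam3CSK4, which is one sampling interval. Suitable wording would be: "In RAW 264.7 cells treated at 100 ng/mL, p38 phosphorylation and IκBα loss were first detected at 15 minutes with R-FSL1 and at 30 minutes with Pam3CSK4 in all three independent experiments."

The words "first detected" reflect the spacing of your samples. The R-FSL1 response becomes detectable somewhere between 5 and 15 minutes, and the Pam3CSK4 response between 15 and 30 minutes, so the underlying gap could be anything from very short to about 25 minutes. Give the observed times without a standard deviation, since three identical values only mean that each run fell in the same intervals.

Could the lag be peculiar to an immortalised line? Primary macrophages might have different receptor levels and somewhat different timing, but that would matter only if you were claiming this figure for macrophages in general. You are describing two ligands compared in the same cells under the same conditions, and naming the line in the sentence covers it. It does not alter the number.

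The comparison itself is sound. The two lipopeptides have similar molecular masses, so 100 ng/mL is roughly 60 to 70 nM for each. Phospho-p38 and IκBα report on separate branches downstream of the receptor, and they shift together in every run. Total p38 shows that the rise is due to phosphorylation, while the vehicle control accounts for handling.

For the display, show a representative blot with densitometry from all three runs plotted against time, normalising phospho-p38 to total p38 and IκBα to a loading control. Describe JNK separately according to its own time course.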